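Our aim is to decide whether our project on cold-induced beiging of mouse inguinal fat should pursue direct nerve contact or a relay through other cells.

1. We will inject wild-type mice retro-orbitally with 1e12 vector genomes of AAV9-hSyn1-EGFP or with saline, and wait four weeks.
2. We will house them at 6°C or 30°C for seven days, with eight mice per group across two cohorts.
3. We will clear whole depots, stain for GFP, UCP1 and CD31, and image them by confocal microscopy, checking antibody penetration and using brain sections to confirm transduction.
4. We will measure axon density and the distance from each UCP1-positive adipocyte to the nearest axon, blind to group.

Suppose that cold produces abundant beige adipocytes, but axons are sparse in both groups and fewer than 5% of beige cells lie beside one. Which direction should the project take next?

The axons counted here are only those whose neurons took up AAV9 and expressed enough GFP to fill their terminals. Inguinal fat receives both sensory and sympathetic fibres, and it is the sympathetic ones that release the noradrenaline driving beiging. Systemic AAV9 can label sensory ganglia well, but I would not assume comparable labelling of postganglionic sympathetic neurons in adult mice. The images could therefore show mostly sensory fibres while missing the network that matters, although results differ between labs on how well AAV9-hSyn1 labels the nerves in fat.

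I can set some other explanations aside. Abundant beige cells show that the cold exposure worked, and four weeks should be enough for expression. The penetration check, if passed, makes an unstained tissue core unlikely, while blinding protects the distance measurements from expectation. However, none of these tells me what fraction of axons contains GFP. Saline controls establish background, and brain sections confirm transduction of different neurons behind a different vascular barrier.

The imagined result itself makes me suspicious. Sympathetic fibres normally accompany arterioles and branch among adipocytes, especially in regions that beige readily. Sparse axons at both temperatures are just what I would expect from poor labelling, since the virus was given before the mice were separated by temperature. Every missed fibre can only lengthen the apparent distance to the nearest axon, so the error consistently favours a relay. Having eight mice per group and two cohorts would simply reproduce that error.

Even a true shortage of contacts would leave room for noradrenaline to diffuse from nearby varicosities and act directly on adipocytes. I therefore read the figure below 5% as a lower bound on proximity, and I am confident it cannot choose between the mechanisms, though I am less sure how much innervation is being missed.

I would commit to neither direction yet, and next repeat the distance measurement in depots stained for tyrosine hydroxylase alongside GFP and UCP1. My one precaution would be to confirm that this stain reveals the fibres around arteries throughout the depot's depth. If it shows many GFP-negative fibres beside beige cells, direct signalling remains the simpler route to pursue. If beige cells are still far from well-stained sympathetic fibres, a relay becomes worth testing.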